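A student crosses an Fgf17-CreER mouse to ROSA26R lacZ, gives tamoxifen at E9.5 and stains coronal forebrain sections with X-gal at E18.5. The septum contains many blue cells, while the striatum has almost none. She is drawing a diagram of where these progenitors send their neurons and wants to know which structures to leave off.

Start from what makes a descendant blue. Its progenitor must have recombined the reporter, and the descendant must still express it detectably:

Expected blue neurons = descendant neurons × fraction recombined × fraction of those detectably expressing lacZ.

Any factor near zero produces a blank, so she cannot infer the first without examining the others.

Recombination comes first, because ROSA26R labels most adult forebrain neurons with suitable drivers. She should confirm that Cre is active before the relevant neurons are born, remove any neomycin cassette from the driver, and compare pulses on successive days. Each marks cells roughly 12 to 48 hours later.

The last factor is disputed between labs. Qualitative evidence suggests that ROSA26R misses some Fgf8-CreER and Fgf17-CreER neurons even at E18.5, for unknown reasons, but it supplies no correction factor.

To test that factor, she should change only the reporter, crossing separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ with matched tamoxifen, age and section levels. This reporter labels neurons but misses progenitors. Striatal label seen only with Tau points to a ROSA26R false negative. Meanwhile, her diagram should say "not detected with this driver, timing and reporter."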